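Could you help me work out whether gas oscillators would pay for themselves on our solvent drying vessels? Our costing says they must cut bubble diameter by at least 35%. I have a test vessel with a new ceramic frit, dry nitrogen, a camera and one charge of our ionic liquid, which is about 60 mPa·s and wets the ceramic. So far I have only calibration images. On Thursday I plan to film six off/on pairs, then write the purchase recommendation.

Film all six "off" recordings before that frit experiences any oscillation. Reverse pulses probably pull viscous liquid into its pores, leaving steady bubbles around 25–45% smaller for half an hour, perhaps until you dry it. That could reverse your recommendation. If oscillation truly halved diameter but your control had shrunk by 30%, you would calculate 1 − 0.5/0.7, or 29%, and reject worthwhile equipment.

On Thursday, valve off the vessel while tuning the oscillator. Establish stable steady bubbling and spread the six baselines over, say, an hour. Then oscillate at the same mean outlet flow, wait for stable sizes and record for another hour.

With number-mean diameters S for the baseline and O for oscillation, compare 1 − O/S with your 0.35 threshold. Extend the baseline trend through the second hour to see whether drift could change the decision. Report your single charge as one run measured repeatedly.

This aftereffect is not widely tested. You can check yours by finishing with an hour of steady recordings, kept out of both the baseline and the drift estimate.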